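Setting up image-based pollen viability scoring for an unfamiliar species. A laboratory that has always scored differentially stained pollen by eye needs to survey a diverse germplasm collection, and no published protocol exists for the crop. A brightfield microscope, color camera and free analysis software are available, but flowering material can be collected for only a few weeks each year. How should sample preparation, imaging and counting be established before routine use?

Start with the stain the laboratory already trusts, and validate automated counts against its manual scoring on a small, varied panel before surveying the collection. Because flowering is brief, rehearse the workflow on any available species, and bank material as each accession flowers. Mature, unopened buds fixed in 6:3:1 ethanol, chloroform and acetic acid, then stored cold in 70% ethanol, allow Alexander staining months later.

In the first week, choose six to ten accessions that differ in grain size and expected fertility. Compare fresh and fixed material, and try a few staining times, such as 15 minutes, an hour and overnight, with and without gentle warming. Peterson's simplified Alexander stain is a good default and avoids chloral hydrate and phenol. Aim for magenta contents in filled grains and clearly pale or green aborted ones. Remove anther debris, use a fixed volume, and dilute until few grains touch.

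Use a 10× objective initially, aiming for at least 20 to 30 pixels across the smallest grains. Set Köhler illumination, lock exposure and white balance, and save TIFFs with a scale and a blank background image. Follow a fixed pattern across the whole coverslip, because empty grains can drift toward the edges.

In Fiji, detect all grains first, then classify each by color, which prevents viable and total counts from referring to different objects. Keep size limits wide enough for shrunken grains, and save outline overlays for checking. In some grapevine genotypes, viable grains carry small magenta blobs, probably expelled cytoplasm, that can pass a low size limit and inflate viability. Other species may differ, so look at images of each accession. If blobs are being counted, exclude magenta objects smaller than the smallest viable grains in the collection, keeping the low minimum for aborted grains. If thresholds fail across accessions, ilastik is a good trainable alternative.

Validate on 30 to 50 new images scored blind by two people, comparing total and viable counts separately. Agreement within about five percentage points, without accession-specific bias, is a reasonable target. Then freeze the settings and count 300 to 500 grains per sample, ideally from three plants per accession, with a reference sample in each batch. Staining overestimates fertility, so run germination tests on a subset while fresh pollen is available.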